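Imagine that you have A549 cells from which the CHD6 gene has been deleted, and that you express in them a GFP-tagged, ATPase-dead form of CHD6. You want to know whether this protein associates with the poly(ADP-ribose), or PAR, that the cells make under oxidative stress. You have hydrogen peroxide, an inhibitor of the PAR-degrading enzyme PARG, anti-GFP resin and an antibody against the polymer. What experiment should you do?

Do the ordinary co-immunoprecipitation, pulling down the fusion and blotting for PAR.

You might hesitate on hearing the name CHD6. When the active protein is overexpressed, peroxide-treated cells contain much less PAR, even with PARG blocked. A blank lane then tells you nothing about binding, and you have to offer the protein PAR on beads. But look at our construct and our cells. In A549 cells lacking their own CHD6, that suppression requires the ATPase, and our protein has no ATPase activity. The polymer will be there to precipitate.

Begin with two sets of cultures, one expressing the mutant and one expressing GFP alone. Give all of them 5 µM PARG inhibitor for an hour, and give half of each set 1 mM peroxide in the culture medium for that same hour. You now have four samples, which let you separate the effect of damage from the effect of the bait.

Next, lyse the cells on ice in NETN buffer with protease inhibitors and 5 µM PARG inhibitor. You keep the inhibitor in because PARG goes on working after the cells are broken. Clear the lysates, match their protein concentrations and put a little of each aside as input.

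Rotate the rest with anti-GFP resin for a couple of hours at 4 °C. Wash several times with NETN, elute in sample buffer, and run the precipitates beside the inputs. Probe for PAR and GFP, and add a loading control for the inputs.

Read the blot as you would any other. The inputs should show PAR rising with peroxide, and the GFP blot should show that you recovered the bait. Then compare the two peroxide-treated precipitates. More PAR with the mutant than with GFP alone means that the two associate, either directly or through a partner. For this mutant in these cells, take out the anti-GFP resin and proceed.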